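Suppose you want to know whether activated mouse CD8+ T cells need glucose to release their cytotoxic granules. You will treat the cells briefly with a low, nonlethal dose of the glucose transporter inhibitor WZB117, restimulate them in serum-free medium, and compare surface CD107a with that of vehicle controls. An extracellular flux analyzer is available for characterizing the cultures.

Any drop in degranulation reflects everything the drug does. In brief, serum-free assays of activated human CD4+ T cells, WZB117 depresses respiration even at 1 µM, yet stops glycolysis only at 100 µM. Titrate it against vehicle, recording oxygen consumption and acidification before and after adding glucose.

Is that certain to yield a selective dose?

No, there may be none. Laboratories get differing results, and mouse cells need their own check. If respiration falls, or shifts either way without glucose, withhold the conclusion and try glucose withdrawal and add-back.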